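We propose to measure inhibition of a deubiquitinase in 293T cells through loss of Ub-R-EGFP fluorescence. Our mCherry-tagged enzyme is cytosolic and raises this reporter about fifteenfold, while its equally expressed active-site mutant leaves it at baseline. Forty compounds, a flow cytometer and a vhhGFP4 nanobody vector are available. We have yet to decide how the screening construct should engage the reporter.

Review. Rescue by an added protein always invites the question of whether its substance or its activity is responsible. Even boiled enzyme partly rescues beetle larvae with faulty digestion, probably by nourishing them. In reporter assays the danger comes from a tight tether: dead USP7 held on by vhhGFP4 preserves nearly all the signal, concealing inhibition unless binding is weakened, as with R35Q.

That artifact requires the enzyme to be fastened to the reporter. Yours works with no binder, and its inactive counterpart shows that presence alone contributes nothing. There is no tether to tune and no reason to add one.

Use the existing free enzyme. Make stable pools, apply dilution series for 16–24 hours, and fit EGFP relative to untreated cells to obtain IC50 values.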